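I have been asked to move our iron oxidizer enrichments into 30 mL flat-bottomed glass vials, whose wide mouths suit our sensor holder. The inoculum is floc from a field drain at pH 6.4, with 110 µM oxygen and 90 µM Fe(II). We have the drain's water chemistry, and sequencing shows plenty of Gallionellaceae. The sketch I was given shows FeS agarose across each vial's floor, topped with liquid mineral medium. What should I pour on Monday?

If I followed the sketch, I could mistake poor growth for evidence that these bacteria resist cultivation. They sink with the oxides they make, and in a vial floored with FeS they land where there is almost no oxygen. A wider vessel does not change that.

I will first cast a plain base of 0.5% agarose in medium. Then I will mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave it and let it set against one wall with the vial tilted about 45°. Part of the base must stay bare, as a shelf to catch settling cells.

The liquid will contain no agarose and will copy the drain's Na, K, Mg, Ca, pH and alkalinity. I will keep air in the headspace, since oxygen declines on the way down.

I cannot assume that volumes meant for narrow tubes will scale. I will therefore follow sterile vials for two weeks, using a microelectrode and a colorimetric iron assay right at the shelf, and vary plug size or liquid depth to approach 110 µM oxygen and 90 µM Fe(II).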